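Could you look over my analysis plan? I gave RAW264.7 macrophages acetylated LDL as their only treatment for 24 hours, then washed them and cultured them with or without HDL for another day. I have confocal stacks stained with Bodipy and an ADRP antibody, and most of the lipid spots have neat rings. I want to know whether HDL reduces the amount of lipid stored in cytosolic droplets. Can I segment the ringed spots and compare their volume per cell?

A confocal ADRP ring shows that the protein lies close to lipid, and its value as a droplet marker depends on lysosomal processing being intact. In macrophages fed LDL enriched with cholesteryl hemisuccinate, convincing rings can surround lipid that appears to be trapped in endolysosomes. There, each ringed structure needs testing for a LAMP-2 rim. Results differ between labs, so check this in your own cells if you ever use such particles.

Your cells received acetylated LDL alone for loading. Its cholesteryl esters are hydrolyzed in lysosomes, and the cholesterol is re-esterified and stored in the cytosol. It is the standard control for true droplets, so go ahead as planned.

Outline each cell and segment the Bodipy signal with the same threshold for both groups. Keep the objects with ADRP rings and sum their volumes per cell. Average those values within each independent culture, then compare the cultures with and without HDL. You can report the difference as a change in cytosolic droplet storage.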